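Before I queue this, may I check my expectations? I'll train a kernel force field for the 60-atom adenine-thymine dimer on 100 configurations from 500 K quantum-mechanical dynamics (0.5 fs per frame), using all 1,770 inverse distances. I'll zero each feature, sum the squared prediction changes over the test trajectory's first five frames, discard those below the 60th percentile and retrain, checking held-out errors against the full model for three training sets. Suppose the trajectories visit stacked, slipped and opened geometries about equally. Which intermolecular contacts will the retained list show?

I'll start with what each step does besides its intended job. Zeroing an inverse distance effectively sends that pair to infinite separation while leaving every other distance fixed. The perturbation is 1/r, so a contact at 3 Å gets three times the push of one at 9 Å, and roughly nine times the squared score if sensitivity is equal and the response is linear. The score therefore depends strongly on which atoms are close in the frames being scored.

Taking the first five frames looks like a harmless saving, but they span only 2 fs. Even an N-H stretch takes about 10 fs, while slipping and opening take roughly picoseconds. I would effectively be scoring one geometry. Five frames from different states might give a noisy ranking, but these will give a stable, biased one. Training on all three states shapes the model's sensitivities, yet cannot make a pair that is distant in this snapshot receive the perturbation it would get in contact.

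Is that enough to change the list? You keep 708 features, and up to 420 are distances within individual bases, many of which should rank highly. That leaves roughly 300 to 400 places for 1,350 distances between bases, so severalfold score changes will readily move contacts across the cutoff. Your three training sets share the same scoring frames and could agree while sharing this bias. Pooled held-out errors could also hide it, because strong covalent forces dominate and the remaining distances partly compensate.

I expect the list mainly to show the contacts of the test trajectory's starting geometry, rather than a balance of all three states. If it starts stacked, you will see that stack's close contacts and intact hydrogen bonds, with contacts specific to slipped or opened structures underrepresented. Before queuing, I would score on perhaps a hundred well-separated frames covering all three states, keep those out of the final test set, and compare errors state by state.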